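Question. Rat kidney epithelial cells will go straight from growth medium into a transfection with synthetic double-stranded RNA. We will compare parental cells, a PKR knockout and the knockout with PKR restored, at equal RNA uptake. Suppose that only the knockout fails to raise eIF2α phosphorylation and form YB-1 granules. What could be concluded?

Model answer. Inferring a role from a lost response is risky if the intervention also disables something else. Catalase, for example, can exaggerate peroxide's role in honey by weakening another antibacterial ingredient too. For granules, that danger arises with pretreatments. The PKR inhibitor C16, at 5 μM for an hour, can suppress them without lowering eIF2α phosphorylation, possibly because, like actinomycin D, it shifts nuclear HuR and TIA-1 into the cytoplasm.

These cells receive neither an inhibitor nor an earlier stress. PKR is removed genetically, phosphorylation and granules fail together, and restoring PKR restores both. The usual conclusion holds: these cells need PKR to form granules in response to this RNA.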